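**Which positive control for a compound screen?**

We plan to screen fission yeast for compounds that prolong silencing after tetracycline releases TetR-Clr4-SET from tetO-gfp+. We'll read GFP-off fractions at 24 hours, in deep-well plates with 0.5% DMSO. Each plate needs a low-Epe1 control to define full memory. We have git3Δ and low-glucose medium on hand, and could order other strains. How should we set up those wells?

**Best answer**

Both things on your shelf lower the target by way of a pathway with many outputs. That can shift the baseline, and a standard for persistence is useless if it starts somewhere different from the samples. Here, poorly silenced control wells could set "full memory" too low and inflate your compounds' scores.

Order epe1Δ and grow it in normal glucose. It starts silenced and stays mostly off through 24 hours. By contrast, git3Δ and low glucose impair silencing at this reporter before release, by an unknown route, even while increasing it at a native boundary. Dividing by their initial off fractions doesn't make them equivalent standards. Include wells without tetracycline, gate at the 99th percentile of GFP-negative cells, and confirm that the control's starting distribution matches your screening strain's.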